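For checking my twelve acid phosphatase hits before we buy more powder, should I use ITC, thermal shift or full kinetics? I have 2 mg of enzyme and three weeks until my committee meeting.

Use kinetics, starting with dose-response curves on all twelve and saving the full analysis for the best two or three. It tests inhibition directly and needs only micrograms of enzyme, whereas ITC could consume your 2 mg in a handful of titrations.

In week one, run ten-point, threefold dilutions from 100 µM in duplicate, with substrate at Km, constant DMSO and under 10% conversion. Include blanks without enzyme and a reference inhibitor such as vanadate. If yours is a bacterial nonspecific acid phosphatase and you aren't tied to one pH, retest weak hits at pH 8, with Km remeasured there, before dropping them, since the acidic optimum can sometimes hide inhibition.

In week two, weed out artefacts. Repeat with and without 0.01% Triton X-100, since potency that vanishes in detergent suggests aggregation. Add compound to finished reactions to catch signal interference, and check identity and purity by LC-MS. Order the survivors straight away, because delivery may be your slowest step and hits sometimes disappear with fresh powder.

In week three, test the best at about six substrate and four inhibitor concentrations, fitting globally for Ki and mechanism.

Thermal shift is a useful extra if you want independent evidence of binding. At about 2 µg per well it costs roughly 0.1 mg, but run it at the assay pH and don't reject a hit just because it gives no shift. Keep ITC for one confirmed, soluble lead. If time runs short, twelve IC50s with artefact controls will make a solid committee slide.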